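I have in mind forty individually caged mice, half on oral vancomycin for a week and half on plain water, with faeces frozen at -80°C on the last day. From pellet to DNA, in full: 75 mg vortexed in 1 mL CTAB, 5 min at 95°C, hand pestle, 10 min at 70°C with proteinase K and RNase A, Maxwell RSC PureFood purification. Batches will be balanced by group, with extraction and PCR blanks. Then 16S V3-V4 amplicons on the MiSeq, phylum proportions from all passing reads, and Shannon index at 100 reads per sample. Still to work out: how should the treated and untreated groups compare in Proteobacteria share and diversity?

The obvious expectation is a higher Proteobacteria share and lower diversity with vancomycin. It stays in the gut and removes many Firmicutes, and often much of the Bacteroidetes, while intrinsically resistant Enterobacteriaceae expand.

Could omitting bead beating undo that? Incomplete lysis would under-represent tough Gram-positive cells and shift the exact proportions. However, hot CTAB, grinding and proteinase K recover a broad range of gut bacteria, and both groups get the same extraction. Proteobacteria usually make up a few percent or less in untreated mice, so even losing half of all other DNA would only roughly double that small share. Vancomycin commonly raises it to tens of percent.

Using 100 reads makes Shannon noisy and biases it downward, especially in the richer controls. It still separates a community with dozens of common taxa from one dominated by a handful, particularly with twenty independently housed mice per group.

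The expectation holds: treated mice should show a markedly higher Proteobacteria share and a clearly lower Shannon index.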